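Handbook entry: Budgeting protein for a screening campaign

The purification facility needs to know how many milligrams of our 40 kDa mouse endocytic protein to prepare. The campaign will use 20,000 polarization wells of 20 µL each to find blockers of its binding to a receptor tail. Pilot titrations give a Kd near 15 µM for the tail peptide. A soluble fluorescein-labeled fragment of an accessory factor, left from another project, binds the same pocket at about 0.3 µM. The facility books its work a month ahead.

1. Budget with the accessory fragment as tracer, because any ligand for that pocket can report blockade. Labeling the weak tail would require about 240 mg of protein and risk an insoluble conjugate.
2. Calculate protein as Kd plus half the tracer concentration, which gives half binding. With 0.02 µM tracer, 0.31 µM across 0.4 L is about 5 mg, before dead volume and repeats.
3. Before booking, titrate unlabeled tail to 300 µM under screening conditions. The budget holds only if polarization falls sigmoidally toward the free-tracer value. Keep this peptide as the positive control.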